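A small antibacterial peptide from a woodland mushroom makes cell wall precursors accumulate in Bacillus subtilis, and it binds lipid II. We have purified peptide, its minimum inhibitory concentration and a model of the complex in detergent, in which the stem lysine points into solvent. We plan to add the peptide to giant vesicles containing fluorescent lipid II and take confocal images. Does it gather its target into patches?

Start from what makes a patch. The microscope records dye, so a patch requires the peptide to bind the labelled molecule and those complexes to assemble. If the dye obstructs either event, the membrane glows evenly, just as it would with a peptide that never clusters anything.

The dye must therefore sit away from the surfaces used in both events. NBD usually goes on the pentapeptide's lysine, which is risky whenever a ligand engages that stem. The model cannot clear this site, because detergent can misrepresent the interface. Nor could lysine mobility, since a side chain can move while its backbone is held. Without membrane data excluding the stem, the better site is the far end of the undecaprenyl tail.

1. Phosphorylate omega-azido undecaprenol, then build azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc.
2. Combine 0.1 mM product, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave overnight in darkness at room temperature, purify on DEAE cellulose and quantify by phosphate assay.
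3. Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Add them to peptide in 300 mM glucose on BSA-coated slides, excite at 488 nm and compare with untreated vesicles.
4. If no patches form, try another dye position and compare binding to labelled and native lipid II. Equal binding still leaves assembly untested.
5. Since any dye might interfere, confirm assembly by atomic force microscopy on supported bilayers with 1 mol% native lipid II, alongside bilayers with none.
6. Since bacterial membranes are anionic, repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, titrating around the minimum inhibitory concentration.

Evidence for this site preference is qualitative and narrow, and a tail dye could hinder a tail-binding peptide, so step 5 is essential. Patches alone establish neither oligomerisation nor how cells die.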